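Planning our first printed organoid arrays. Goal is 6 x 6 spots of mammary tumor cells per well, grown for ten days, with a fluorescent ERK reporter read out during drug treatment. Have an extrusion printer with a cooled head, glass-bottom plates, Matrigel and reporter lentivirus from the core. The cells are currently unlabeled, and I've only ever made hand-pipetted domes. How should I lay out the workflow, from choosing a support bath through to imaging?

I'd print dense cell slurry into a cold bath of alginate microgels and Matrigel that stays as the culture matrix, then add the virus to the medium. Cold Matrigel alone is too runny to hold spots reliably and blocks lentivirus once set, but the mixture lets it through.

- For the bath, stir 0.5 wt% alginate, 0.1 wt% calcium carbonate and 1:500 acetic acid (added dropwise) overnight at 1,000 rpm. Blend for one minute, strain through 100 µm and pellet at 20,000 g for 20 minutes. Neutralize through two overnight medium exchanges, pellet again and mix 1:1 with Matrigel at 4°C. Check that your cells grow in it. Gelatin baths melt at 37°C, so they only suit printing a cell-laden gel that you intend to release.

- Practice with beads or spare cells. In 24-well plates, try 1 mm spacing and a nozzle of 100 to 200 µm inner diameter. Print at one height, about 300 µm above the glass, after checking your objective's working distance. Keep the bath shallow, around 200 µL, because deep organoids grow poorly.

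- Strain cells through 40 µm, pellet and load. Aim for spots around 200 µm across, or roughly 4 nL. Keep the plate cold as well as the head, print a few waste spots first and finish within 30 minutes.

- Gel at 37°C for about 10 minutes, until set, then add warm medium down the wall. Feed every two to three days, with 10 µM Y-27632 for the first two.

- Add virus by about day five, piloting dose and exposure first. Expect most organoids to label, though not necessarily every cell. If the reporter is ERK-KTR, add a nuclear marker. Confirm that it responds to EGF and a MEK inhibitor.

- On day nine, reduce EGF and serum if they mask your response. On day ten, use a confocal with temperature and CO2 control, recording a 30 minute baseline and then every five minutes after dosing. Include vehicle and 100 nM trametinib wells, and treat wells as your replicates.

For uniform labeling or pure Matrigel, allow two to three weeks to make a line first. Transduce in suspension at MOI 1 to 3, select or sort for moderate expression, and bank vials.

If your printer can't meter nanoliters, print 50 to 100 nL Matrigel droplets of prelabeled cells directly onto glass at 1.5 mm spacing, keeping them humid. This is simpler, but gives several organoids per spot. Either way, time one well's imaging early, since 36 stacks can consume your whole interval.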